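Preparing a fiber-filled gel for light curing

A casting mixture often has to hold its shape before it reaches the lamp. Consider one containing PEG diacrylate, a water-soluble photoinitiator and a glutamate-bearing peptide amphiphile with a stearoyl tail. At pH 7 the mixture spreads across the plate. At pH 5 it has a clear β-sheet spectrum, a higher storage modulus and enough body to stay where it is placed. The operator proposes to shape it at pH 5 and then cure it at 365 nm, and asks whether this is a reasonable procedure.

The stearoyl tail is the deciding detail. It is fully saturated, so the peptide fibers serve as a physical thickener. The light-driven chemistry belongs to the initiator and the acrylate groups on the dissolved PEG, which meet by diffusion and need no ordered arrangement.

A similar mixture made with a diacetylene amphiphile would demand more care. There, polymerization takes place inside the fibers and is thought to require a precise alignment of adjacent tails. Suppressing charge to obtain a firmer gel can then lower the amount of polymer, and a freely flowing neutral solution may perform better. Such systems are optimized on their polymer absorbance, beginning at pH 7 for acidic peptides.

Since no reaction here depends on packing within the fibers, selecting the pH for handling is correct. Adjust the mixture evenly to pH 5, shape it, and allow the physical gel to recover. Limit contact with air, because oxygen inhibits acrylate curing. Irradiate until the storage modulus levels off, and use that exposure for later pieces of the same thickness.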